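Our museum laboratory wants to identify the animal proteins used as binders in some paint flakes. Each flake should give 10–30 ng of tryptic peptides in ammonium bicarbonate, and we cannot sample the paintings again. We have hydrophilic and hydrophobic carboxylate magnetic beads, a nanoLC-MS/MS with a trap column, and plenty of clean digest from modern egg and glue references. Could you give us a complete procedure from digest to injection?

The most important choice is to add polyethylene glycol (PEG) before clean-up. Such small digests otherwise lose peptides, probably by sticking to surfaces. Although usually regarded as a contaminant, PEG at 0.01–0.1% can more than compensate, particularly for hydrophobic peptides.

SDS will not serve as well. The beads can deal with 5% in a 250 ng sample, but your smallest flakes could forfeit some three quarters of their identifications at just 1%.

1. Make an aqueous stock totalling 2% PEG, divided equally among sizes 200, 400, 600, 3000, 4000 and 8000.
2. Pipette 0.75 µL into 14.25 µL of digest for 0.1%. For 0.01%, dilute the stock tenfold first.
3. Mix your two bead types 1:1, wash them, and add 6 µL at 50 µg/µL, whatever the flake's yield.
4. Add 399 µL of acetonitrile to reach 95%, pipette to mix, and leave for 5 minutes.
5. Place on the magnet for 2 minutes and remove the liquid.
6. Wash twice, resuspending in 500 µL of acetonitrile each time.
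7. Release the peptides with two 54 µL portions of 2% acetonitrile. Combine these, spin for 10 minutes at 20,000 × g, and retain the supernatant.
8. Concentrate and acidify, with 0.001% PEG 20,000 in the injection vial.

Rehearse on your references, because this procedure rests on one laboratory's plant work. At matching peptide amounts, prepare triplicates with no PEG, 0.01% and 0.1%, and compare them with unprocessed digest. Graph peak widths and log2 intensity ratios across retention time. Weak late peptides point to poor hydrophobic recovery, while broad or displaced peaks suggest leftover SDS if your extraction used it. Settle on the least PEG that gives the complete benefit, since excess can reduce identifications.

Keep the trap installed, as the benefit is unproven without it, and pilot any switch to acidic digests or a single PEG size. Tell the instrument manager that traces of PEG remain and their long-term effects are unknown.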